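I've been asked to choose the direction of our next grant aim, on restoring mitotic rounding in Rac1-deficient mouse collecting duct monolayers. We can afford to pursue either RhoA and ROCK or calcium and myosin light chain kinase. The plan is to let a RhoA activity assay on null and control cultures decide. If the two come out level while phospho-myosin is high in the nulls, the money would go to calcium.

The whole aim hangs on which cultures I lyse. Unsynchronized Rac1-null collecting duct cells have normal-looking RhoA activity, whereas cells stopped in G2 by RO-3306 have more than their controls. As written, our rule would steer us away from a pathway that matters.

I'll base the choice on three null-versus-control comparisons: freely growing, G1/S (18 hours in 2 mM thymidine, 9 out, 18 back in), and G2 (20 hours in 2 µM RO-3306). The last pair gets lysed with no recovery period, or the nulls will run ahead into mitosis. Before trusting it, I'll confirm comparable arrest by DNA content and cyclin B1, and make sure the nulls have no surplus of phospho-histone H3.

Reviewers will want a link to function as well. In these monolayers, rounding is restored by 1 µM Y-27632, 5 µM blebbistatin or GEF-H1 knockdown, and that knockdown also removes the excess RhoA activity under arrest. I'll avoid claiming a rise in naturally cycling G2 cells, which remains unproven.

I'm drafting the aim around RhoA and ROCK, with the synchronized assay first.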